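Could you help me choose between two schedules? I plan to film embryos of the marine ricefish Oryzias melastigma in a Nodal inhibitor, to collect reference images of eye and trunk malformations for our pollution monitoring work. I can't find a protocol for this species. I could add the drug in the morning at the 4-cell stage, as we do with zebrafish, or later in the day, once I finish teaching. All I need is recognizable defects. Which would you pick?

Take the later slot, and check under the microscope that the embryos have become blastulae before you dose. Japanese medaka, a close relative of your fish, can disintegrate if a Nodal inhibitor goes in before that stage. The evidence is slim, comes from one strain and doesn't reveal why, so for your species this is a risk rather than a certainty. Still, a few hours' wait is cheaper than a lost clutch. Should a future project need earlier inhibition, try it on a few siblings with solvent controls. For these reference images, dose at blastula.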